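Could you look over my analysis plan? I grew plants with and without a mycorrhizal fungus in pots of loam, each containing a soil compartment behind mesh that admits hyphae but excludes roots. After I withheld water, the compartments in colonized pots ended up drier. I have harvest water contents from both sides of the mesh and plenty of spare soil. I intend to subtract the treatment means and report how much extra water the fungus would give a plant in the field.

That subtraction may overstate the benefit. Drying loam can lose hydraulic contact with mesh, stranding water in your controls. Hyphae may merely restore flow that field soil would allow anyway, so measure the barrier first.

Pack replicate fungus-free cores, 5 cm tall, at your pots' bulk density, half with mesh at mid-height. Saturate them, insert tensiometers 1.25 cm above and below the middle, and let the tops evaporate, logging potentials and weighing twice daily. A larger potential difference with mesh at similar flux indicates a barrier.

Next, convert each pot's outside water content to potential using your soil's retention curve. Treat it as the upper reading, look up the lower readings with and without mesh, and convert those back to water contents.

Allowing for replicate scatter, distance and drying rate, controls should match the mesh prediction. Only drying beyond the no-mesh prediction suggests an additional fungal benefit. Mesh can also hide benefits from altered soil structure, so your subtraction is not a strict upper bound. Evidence is limited, and if your cores show no barrier, skip the correction.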